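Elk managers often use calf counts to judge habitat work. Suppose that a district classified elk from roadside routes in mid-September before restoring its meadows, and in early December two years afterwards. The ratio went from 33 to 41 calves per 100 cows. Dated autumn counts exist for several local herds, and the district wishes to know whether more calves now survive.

It seems safe to argue that December allows more time for deaths, so the true gain must exceed eight. Yet roadside counts sample visible groups. If cows with calves enter those groups late, the ratio can grow as calves dwindle. Such rises can occur in caribou, although their cause is unconfirmed, and their size in elk must be checked locally.

Model the past ratios against day of year and year, with a random herd intercept, treating expanding and shrinking populations separately. Verify that dates have varied enough to be told apart from year. With b as the daily slope, move each count to a shared autumn day within the records by subtracting b × (count day − shared day).

These counts lie about 80 days apart, so a slope of only 0.1 calves per 100 cows daily would explain the whole increase. For that reason, recalculate at both ends of the slope's confidence interval, even if it spans zero, and allow for sampling error. Unless the gain withstands this, the counts do not demonstrate better survival.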